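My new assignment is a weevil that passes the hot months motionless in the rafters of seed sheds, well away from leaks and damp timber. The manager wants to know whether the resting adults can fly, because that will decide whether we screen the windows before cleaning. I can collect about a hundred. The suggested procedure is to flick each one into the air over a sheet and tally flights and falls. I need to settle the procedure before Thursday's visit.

These weevils are both dormant and averse to damp, which reminds me of *Luprops tristis*. That beetle won't fly from a toss while fully dormant, but flies en masse from a wet tile. My weevils might hide their ability too.

Why the difference? Probably wetness supplies a motive to leave, though that isn't established. A toss might instead end before a torpid or death-feigning animal rouses. Either way I would use the same procedure.

I'll stand an earthen tile in a plastic tray, clear of the sides, half cover it with water and put 20 randomly chosen weevils on the exposed part. A pilot will give me a cutoff well beyond the slowest takeoff. Since this is another species, I'll also toss 20 and put 20 on a dry tile, with identical slippery barriers on both tiles and matched handling, light, temperature and waiting time. Equal success on both tiles would show only that wetness is unnecessary.

If none flies, I'll check the setup with active weevils and dissect dormant ones before blaming their muscles. If any flies, I'll recommend screens.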